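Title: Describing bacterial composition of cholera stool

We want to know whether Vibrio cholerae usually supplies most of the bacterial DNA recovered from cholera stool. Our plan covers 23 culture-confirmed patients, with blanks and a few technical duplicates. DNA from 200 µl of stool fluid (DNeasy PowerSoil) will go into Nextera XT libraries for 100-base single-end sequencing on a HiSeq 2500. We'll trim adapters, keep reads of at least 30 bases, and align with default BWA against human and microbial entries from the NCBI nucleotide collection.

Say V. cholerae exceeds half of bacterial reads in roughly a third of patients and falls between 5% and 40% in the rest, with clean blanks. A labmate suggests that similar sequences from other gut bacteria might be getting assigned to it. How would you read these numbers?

I would take the numbers at face value: V. cholerae is substantial in every patient, but supplies most of the recovered bacterial DNA in only about a third of this group.

Your labmate's mechanism is too small to change that. Default BWA needs close nucleotide matches, and common gut bacteria, including E. coli, differ too much from Vibrio across most of their genomes. Ambiguous reads come mainly from ribosomal RNA genes and shared mobile elements, roughly a few percent of a genome at most, and those can also match their true source in your database. That could matter for a trace detection, but you have large fractions in culture-confirmed patients.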